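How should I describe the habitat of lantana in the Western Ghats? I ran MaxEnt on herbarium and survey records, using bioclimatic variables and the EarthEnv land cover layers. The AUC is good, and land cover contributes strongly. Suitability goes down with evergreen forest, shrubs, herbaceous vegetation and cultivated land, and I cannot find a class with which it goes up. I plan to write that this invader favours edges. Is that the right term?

What stands out is that four very different classes all decline and nothing rises. EarthEnv merges several classified maps, so its values reflect their agreement as well as cover. Where the maps conflict, as they often do in cloudy mountains, the score is divided among classes. A plant recorded there appears to dislike them all, even in a model with good AUC.

For each pixel, calculate C = max(p1, ..., pK), where each p is a class score. Leave out open water, but include land classes you did not model. Display C next to your suitability map, then compare its distribution at presences and background points. There is no accepted threshold, so the background is your reference.

If the suitable sites have comparatively low C, write that lantana's predicted suitability peaks where land cover is uncertain. Edges remain possible, but misclassification or thickets that fit no class would give the same curves. You need field observations or independent, finer imagery to choose among them. A Shannon index from EarthEnv will not help, since conflicting maps inflate it too.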